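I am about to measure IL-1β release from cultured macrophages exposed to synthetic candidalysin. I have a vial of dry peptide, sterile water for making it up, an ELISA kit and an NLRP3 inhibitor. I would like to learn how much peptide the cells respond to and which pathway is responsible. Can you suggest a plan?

Candidalysin made up in water is largely a suspension of microparticles. It therefore looks less active than it is, and engulfed particles can provoke NLRP3-dependent IL-1β release themselves. Start by dissolving your powder in neat DMSO at 1 mM. Dilute into serum-free medium, concentrating on doses around 1 µM and below, with 1% DMSO in treated and control wells. Before interpreting your inhibitor, confirm at 200× that the dilutions contain no microparticles. Published experience is mixed, so run a water preparation alongside. Inhibition seen only where particles are present points to an artefact.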